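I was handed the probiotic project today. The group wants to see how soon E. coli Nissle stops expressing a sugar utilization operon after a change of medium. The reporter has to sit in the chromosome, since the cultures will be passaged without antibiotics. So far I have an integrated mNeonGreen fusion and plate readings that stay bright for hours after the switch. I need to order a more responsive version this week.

I need old protein cleared, which means an ssrA tag and working ClpXP. AAV tempts me as the middle speed, but its reputation comes from plasmid GFP. With one gene copy, it could leave me nothing to measure, probably because the protein gets destroyed before it lights up. And mNeonGreen responds especially strongly to tags.

So I'll order ASV. Although it's called slow, I can expect a half-life of roughly an hour for somewhat under half my signal.

Can I spare that much? I'll read it beside the existing untagged fusion and plain Nissle. If only the new reporter is dark, I'll need less degradation or more expression.

Labs don't all agree on these tags, so I should measure turnover here. After confirming drug sensitivity, I'll add chloramphenicol plus spectinomycin and read at ten-minute intervals for three hours. I want the time at which tagged over untagged fluorescence halves, each corrected for background and density. I'll do that in every growth phase we use, then try a known shutoff, such as glucose repression.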